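**Overshooting an optimum**

Seeing fly gland nuclei begin DNA replication raggedly after a 37°C pulse, one might assume that their heat-activated trigger gene needs more heat. In fact, 35°C synchronises them better, probably because the hotter pulse stalls transcription and cells resume it at different times.

Berberine shows the same shape of response in Raman spectroscopy. It clusters silver particles, which amplify its signal, but beyond an intermediate concentration the signal weakens, possibly because the excess stabilises the particles again. In neither system is the strongest input the most productive.

**Worked case**

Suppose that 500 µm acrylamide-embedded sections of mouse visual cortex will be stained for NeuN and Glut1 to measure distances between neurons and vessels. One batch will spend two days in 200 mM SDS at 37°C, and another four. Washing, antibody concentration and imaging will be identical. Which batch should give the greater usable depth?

The batches differ only in the amount of a treatment, and more can give less once its harmful effects overtake its benefits. Clearing time stands where heat and concentration stood, and labeled depth is the output. The four-day batch may look clearer yet lose deep vessels, exaggerating the distances.

The analogies do not locate the peak, which is a fact about this preparation. Labeling tends to be best at one to two days, and both markers can reach less deeply by three, probably because their epitopes are damaged. Expect the two-day batch to do better, but verify it, since laboratories do not all agree. Add one-day and three-day sections, use three mice, and stain for 18–24 hours. Plot each antibody's background-corrected signal against depth, and choose the time that keeps both bright furthest into the tissue.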